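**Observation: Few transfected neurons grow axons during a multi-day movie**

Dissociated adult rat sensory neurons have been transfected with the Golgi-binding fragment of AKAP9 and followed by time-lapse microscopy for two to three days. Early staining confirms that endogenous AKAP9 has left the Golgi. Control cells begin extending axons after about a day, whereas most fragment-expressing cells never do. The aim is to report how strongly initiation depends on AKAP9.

Counting every axonless cell as blocked would overstate the effect, because dying neurons also grow nothing.

**Likely cause:** Prolonged fragment expression lowers viability. Early displacement gives no assurance of later health, and excluding dead cells may leave mainly weak expressers.

**Remedy:** Repeat the long recording with marked CRISPR knockout. Although existing protein must turn over, delivery before plating is early enough to prevent initiation in most neurons through 64 hours.

1. Use about one million freshly dissociated cells, roughly one rat's yield, per nucleofection. Add membrane GFP and BFP-marked Cas9 targeting AKAP9 at 0.5–1 µg per plasmid, with no more than 2 µg altogether. Replace the medium two hours later.
2. Run a non-targeting guide and, preferably, independent AKAP9 guides. Neighbours with GFP but no BFP offer a further comparison.
3. Fix parallel dishes at 48 hours for AKAP9 and GM130 staining. Do not presume that the protein is gone at 24 hours.
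4. Verify loss of γ-tubulin recruitment by GM130/γ-tubulin proximity ligation. Recruitment is transient, so controls must be time-matched.
5. Acquire frames every 10–20 minutes between 24 and 64 hours, with exposures of about 20–50 ms.
6. Identify the first sustained axon blind to treatment. Per animal, divide the initiating neurons by the viable neurons that began without an axon.
7. List deaths and pre-existing axons separately, and confirm that survival matches controls.

**Cautions:** Evidence for depletion is sparse, so validate each guide. The fragment's decline is also poorly charted, and weak or inducible expression may behave differently. Track survival to establish your own window.

Retain the fragment for 24-hour staining or ligation and brief EB3 movies near 36 hours. These help link a whole-cell knockout effect to the Golgi. The assay does not establish a role in elongating existing axons.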